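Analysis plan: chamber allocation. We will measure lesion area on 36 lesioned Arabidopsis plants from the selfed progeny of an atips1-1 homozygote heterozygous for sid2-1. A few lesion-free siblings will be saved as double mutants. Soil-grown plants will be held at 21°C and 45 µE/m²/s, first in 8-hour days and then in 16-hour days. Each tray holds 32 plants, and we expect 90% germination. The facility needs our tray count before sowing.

**Expected yield.** We will plan for one quarter of the family to form lesions. The normally recessive sid2-1 allele prevents visible lesions in atips1-1 even when heterozygous. Two trays, which would seem ample under a recessive model, would supply only about 16 lesioned plants.

**Family size.** For about 97.5% confidence, we require Np − 2√(Np(1−p)) ≥ 36. At p = 0.25, N = 192 gives an expected 48 and a margin of 12. We will sow 214 seeds to cover germination losses.

**Schedule.** Seedlings will spend two weeks on half-strength MS in 12-hour days and at least a week on soil in 8-hour days. Scoring will begin four days into the 16-hour days, beside atips1-1 controls of the same age.

**Saved plants.** About two thirds of the clean siblings will be heterozygous, so we will label a plant as a double mutant only after PCR confirms it.

**Booking.** We will reserve seven trays for both soil stages, six for the family and one for the controls.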